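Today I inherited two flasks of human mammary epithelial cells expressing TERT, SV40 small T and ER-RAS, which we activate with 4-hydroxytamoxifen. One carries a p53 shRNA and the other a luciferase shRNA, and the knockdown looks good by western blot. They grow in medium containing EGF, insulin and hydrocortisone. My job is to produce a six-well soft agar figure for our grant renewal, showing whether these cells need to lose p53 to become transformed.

A quick run in growth medium could wrongly tell me that p53 makes no difference. When EGF, insulin and hydrocortisone are always present, the luciferase controls may form nearly as many colonies as the knockdown. Plentiful supplements may remove the stress that engages p53, so the first three days in agar are what I most need to get right.

1. I will expand both lines in complete medium without inducer, then wash them in supplement-free medium.
2. On day 0, I will seed equal numbers in 0.35% agar on a 0.6% base. Both layers and the liquid overlay will contain 4-hydroxytamoxifen, and none will contain EGF, insulin or hydrocortisone.
3. I will keep the supplements out through days 1 and 2.
4. On day 3, I will feed with inducer and all three at their usual concentrations. Cells will see roughly feed concentration × feed volume ÷ total well volume, so 1 mL in a total of 4 mL gives quarter strength. Every well gets identical volumes.
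5. I will give complete medium and fresh inducer every two to three days and count at about three weeks.

The three-day interval comes from a single cell system and is not a proven optimum. My pilot will therefore include both lines under continuous and delayed supplementation, plus uninduced wells. In adherent cultures, I will confirm RAS activation without supplements and compare survival after withdrawal.

I want few control colonies and many knockdown colonies. If complete medium already gives that, I can use it. If controls stay high, I will look for pituitary extract or serum, try a longer gap, and check that their p53 signaling works. If neither line grows, I will check viability and shorten the gap.

Should the delay reveal a difference, my legend will say "p53-dependent colony formation after transient supplement deprivation," since stress tolerance could be contributing alongside anchorage independence.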